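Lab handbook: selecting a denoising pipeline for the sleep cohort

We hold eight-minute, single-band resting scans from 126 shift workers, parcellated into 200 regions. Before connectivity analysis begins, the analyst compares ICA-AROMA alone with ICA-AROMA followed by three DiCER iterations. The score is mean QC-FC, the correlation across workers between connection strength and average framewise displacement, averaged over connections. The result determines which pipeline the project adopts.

Run each candidate about ten times from the ICA onward, and report its mean and range.

1. Use new, logged seeds and confirm that the decompositions change, because cached results conceal ICA's randomness.
2. Rebuild tissue signals, DiCER regressors and connectivity every time, because DiCER amplifies differences left by ICA.
3. Score each cohort repetition separately. Even with this many workers, expect scores to span around 0.1, so one run can mislead.
4. If a candidate falls within its rival's range, record the ranking as run-dependent, because another seed could reverse it.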